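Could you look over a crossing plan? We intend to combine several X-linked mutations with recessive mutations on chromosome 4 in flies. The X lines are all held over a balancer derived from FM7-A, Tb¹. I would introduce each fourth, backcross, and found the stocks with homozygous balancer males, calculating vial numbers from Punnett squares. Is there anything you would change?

I would change the balancer. Treat any FM7-A, Tb¹ derivative as an X;4 translocation, with its X tip and rDNA on an unmarked fourth. Making another fourth homozygous removes that piece, and balancer males then die without their essential tip genes. In an affected stock, your Punnett squares therefore promise founders you cannot collect. The first thing to try is moving each mutation over a different X balancer, which takes a few generations. Replace the fourth chromosomes as you go, since the unmarked piece can persist unseen, and then build your combinations.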